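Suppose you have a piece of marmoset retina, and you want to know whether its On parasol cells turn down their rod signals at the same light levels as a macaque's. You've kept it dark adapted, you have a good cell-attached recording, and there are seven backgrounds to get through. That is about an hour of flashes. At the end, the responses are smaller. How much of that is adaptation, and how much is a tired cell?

Most of you would switch the light off and see whether the old response comes back. But in macaque, darkness is a peculiar condition. The circuit squashes small signals, so gain varies with flash strength and sits a little below its best. After some light, even too little for meaningful bleaching, that squashing seems to relax. Add that boost to a declining cell, and you may see what looks like perfect recovery.

So take your whole dark series at the very beginning. Then go directly to about 0.05 isomerizations per rod per second, give a fixed weak flash, subtract the baseline, and divide by flash strength. That gain is your yardstick. Come back to it after each background, and set aside periods when it moves beyond the noise and stays there.

Does all this hold in marmosets? Our knowledge rests on rather few macaque cells, so check. Make sure responses on your yardstick are proportional to flash strength and reproducible, then see whether exposure changes dark responses while the yardstick stays put.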